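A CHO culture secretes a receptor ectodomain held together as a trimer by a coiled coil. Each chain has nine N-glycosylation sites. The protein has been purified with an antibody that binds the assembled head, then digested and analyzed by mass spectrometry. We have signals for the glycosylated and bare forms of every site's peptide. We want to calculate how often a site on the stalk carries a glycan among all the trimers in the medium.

Begin with what reaches the instrument. If G and U are a site's glycosylated and unglycosylated signals, its occupancy is G/(G + U). This ratio describes only molecules that survived purification.

Let the antibody retain a fraction f of trimers. Call the site's occupancy B in those trimers and N in the rest. Since every trimer belongs to one group, overall occupancy is

T = fB + (1 − f)N.

The eluate gives B, so its error as an estimate of T is

B − T = (1 − f)(B − N).

The error vanishes only if capture is complete or both groups are equally glycosylated. Distance from the epitope guarantees neither, and nor does stabilization. A bare stalk site might accompany poor folding of the head, though that mechanism is unproven. The error can reach roughly 20 percentage points or more, and repeating the purification repeats it.

The procedure follows from this.

1. Decide whether you need B or T. If you will use the antibody-purified product, B suffices. Here we need T.
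2. To estimate T, capture protein without relying on its fold or glycans. Add a His tag, run at least two independent productions, and divide each between nickel resin and antibody.
3. Because T concerns trimers, remove monomers and dimers from the nickel eluate by size exclusion. Verify size on a native gel, without taking it as proof of folding.
4. Measure G/(G + U) identically in both portions.
5. Judge each site's gap against variation between productions, since averaging over sites dilutes it.
6. Report the tag-purified value as T, labeling all values by route.

You can test the first equation by measuring f and obtaining N from flow-through trimers. Evidence for the effect's size is thin, and B − N could be negative if a glycan obstructs binding, so no fixed correction works. With B alone, report the captured fraction and say that overall vacancy may be much higher. Even T excludes protein degraded before secretion.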